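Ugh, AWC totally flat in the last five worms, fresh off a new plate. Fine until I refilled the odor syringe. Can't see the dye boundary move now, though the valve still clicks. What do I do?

Your odor stream has most likely stopped, probably because the refill let an air bubble into the line. The click only tells you that the valve is firing. If the dye boundary doesn't move, the worms aren't getting a stimulus switch, so leave them aside until it does.

First check that the odor stopcock is open, the Luer fitting is tight, and the tubing hasn't been kinked or pulled loose. If it's gravity fed, the syringe should be at its old height and open to air. Make sure the refill contained dye too, although missing dye alone wouldn't explain the flat traces.

Next, disconnect the odor line at the chip and hold it below the reservoir, with any valve on that line open. It should drip steadily. If it doesn't, tap the bubbles out of the syringe and stopcock, then push through 1 to 2 mL until no more air comes out. Replace the tubing and pin if it still won't run. Reconnect with a droplet on both the pin and the port so you don't trap more air.

If the line drips well, look for a bubble or lint in the chip's odor channel. Flush gently with filtered buffer. For stubborn air, close the outlet and hold light pressure for a few minutes to drive it through the PDMS. If all the streams flow but won't switch, prime both control lines and check the outlet suction. Swap chips if a blockage won't clear.

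Before loading a worm, watch several switches and confirm that the boundary fully crosses the nose position. Then give one animal a 30 second pulse and look for the AWC rise on removal. If it's still flat with good switching, make a fresh dilution from stock, since the refill may have been the wrong solution. Worms straight off food can also give flat AWC traces. This varies between labs, so if fresh odor doesn't help, compare them with a few held off food for 30 to 60 minutes.

Mark those five as delivery failures. Next time, top up before the syringe runs low, using room temperature solution, because cold buffer releases bubbles as it warms.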